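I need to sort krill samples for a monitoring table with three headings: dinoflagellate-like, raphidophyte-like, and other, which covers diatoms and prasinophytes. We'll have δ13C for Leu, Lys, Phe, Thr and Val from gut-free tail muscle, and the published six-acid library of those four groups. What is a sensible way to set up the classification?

Undigested algae might seem a risk, but you are using gut-free muscle.

You will be running a reference library on fewer variables than it was published with, which can fuse classes that depend on the omitted one. Here that is isoleucine, and diatoms and prasinophytes do overlap without it, although all four groups survive the loss of lysine. That would spoil a comparison of diatom-based reef feeding with prasinophyte-based offshore feeding.

For the fusion to hurt, though, the two must count as different answers. Your table puts both under "other", so a sample swapped between them lands under the same heading.

Go ahead with the five shared acids. Centre every culture and krill sample on its five-acid mean, fit and cross-validate the discriminant model as you normally would, and tally the assignments under your three headings.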